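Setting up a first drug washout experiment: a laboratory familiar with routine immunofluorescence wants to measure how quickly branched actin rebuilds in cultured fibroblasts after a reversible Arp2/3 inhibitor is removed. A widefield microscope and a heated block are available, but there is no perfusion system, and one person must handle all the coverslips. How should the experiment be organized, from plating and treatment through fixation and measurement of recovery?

Run a fixed time course with one coverslip per time point, and wash out by moving coverslips through warm medium, which is faster and more reproducible than aspirating wells.

1. Plate fibroblasts the day before on 12 mm coverslips coated with 10 µg/mL fibronectin. Aim for 30 to 50% confluence so that cells have free edges.
2. Treat with 100 µM CK-666 in medium with 0.1% serum, staggering the starts to keep exposure equal. In 2 to 10% serum, much branched actin can survive the drug and obscure recovery. Pilot 1 and 4 hours, confirming that lamellipodia and edge ARPC2 staining disappear. If they persist, try about 18 hours in 0.1% serum followed by 200 µM for 4 hours, provided the cells stay attached.
3. Plan fixation at 0, 0.5, 1, 2, 5, 10 and 30 minutes, with the zero going straight from drug to fixative. Include DMSO coverslips given the same time in low serum, with and without washing, since handling and restoring serum can themselves trigger protrusion. Add a mock washout into fresh inhibitor in 0.1% serum.
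4. Set three rinse vessels and a recovery dish on the block, containing HEPES-buffered medium with the same serum concentration as the treatment. If recovery is weak, wash into 10% serum and give the DMSO controls the same switch. Check that the liquid itself is at 37°C.
5. Blot each coverslip's edge, dip it for about two seconds per rinse, and place it cells up in the recovery dish. Time from the first dip and refresh the rinses often. Handle short time points individually, overlapping only the long ones.
6. Transfer into warm 4% formaldehyde in cytoskeleton buffer for 15 minutes, using a separate, prelabelled plate under fume extraction. Avoid methanol, which ruins phalloidin staining.
7. Permeabilize with 0.1% Triton X-100 for five minutes, block, and stain everything together with phalloidin and an ARPC2 antibody. Cortactin is a good, though less direct, alternative.
8. Image 30 to 50 cells per coverslip at constant exposure, blind to condition. Measure the fraction of the perimeter positive for ARPC2 and the background-subtracted intensity within 1 µm of the edge.

Estimate the recovery half-time separately for three independent experiments. If recovery is mostly complete by the first time point, add a 15 second sample. Rehearse with blank coverslips first, because dropping or flipping one is the easiest way to lose a point.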